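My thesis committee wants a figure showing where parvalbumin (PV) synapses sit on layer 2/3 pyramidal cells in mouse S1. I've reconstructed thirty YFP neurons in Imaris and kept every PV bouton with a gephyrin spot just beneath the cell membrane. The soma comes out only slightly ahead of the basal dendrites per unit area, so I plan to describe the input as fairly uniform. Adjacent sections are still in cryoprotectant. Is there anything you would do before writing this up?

Hold off on calling it uniform. Your filter can flatten a real difference, because gephyrin goes undetected at about 10% of dendritic PV synapses and some 20–30% of somatic ones.

Label the adjacent sections for PV, VGAT and GABA-A α1. Keep boutons carrying both presynaptic labels that face α1 on the YFP membrane. Then check what this rule misses, since it also needs validating: use synapses recognized independently, ideally in electron micrographs, to obtain separate somatic and dendritic miss rates. Plot (count − false positives)/(1 − miss rate) per unit area for each.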